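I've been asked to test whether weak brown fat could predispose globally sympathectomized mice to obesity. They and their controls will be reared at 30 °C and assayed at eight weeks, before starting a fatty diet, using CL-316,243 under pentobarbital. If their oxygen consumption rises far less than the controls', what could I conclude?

I'd be assigning a broad lesion's effect to one target. Shared machinery takes several functions down with it, so the favored one looks too important. Deleting a bacterial gene for an iron scavenger can similarly eliminate a separate antimicrobial, possibly made by the same apparatus, and the scavenger gets the credit.

My unintended loss is sympathetic support of the heart and lungs, which probably leaves oxygen delivery inadequate under anesthesia. I might build an obesity story around healthy fat.

So I could conclude little, since anesthetized sympathectomized mice can respond poorly with normal tissue. I'll run them awake at 33 °C, allowing 90 minutes of acclimation, then saline as a handling control, then 1 mg/kg CL-316,243 subcutaneously once they settle. Any remaining shortfall needs checking by respirometry on freshly digested brown fat.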